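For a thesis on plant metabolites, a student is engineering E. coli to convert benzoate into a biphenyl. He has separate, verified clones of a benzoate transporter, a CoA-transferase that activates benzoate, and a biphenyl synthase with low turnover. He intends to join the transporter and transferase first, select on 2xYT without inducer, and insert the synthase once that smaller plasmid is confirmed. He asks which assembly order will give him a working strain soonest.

He should install the synthase before or at the same time as he joins the transporter and transferase, keeping all three on one plasmid.

**1. Why might the smaller plasmid take longer to obtain?**

Omitting inducer and benzoate does not guarantee an idle pathway. Promoters allow some background expression, and the yeast extract in 2xYT carries traces of benzoate derivatives. Together, the two proteins can make benzoyl-CoA, for which E. coli has no use. The CoA pool is small, so even a trickle into this stable product could exhaust it. Correct clones would then fail to grow, although each gene is tolerated alone.

**2. How should he build it, and can such a slow synthase help?**

It can help because it only needs to release CoA as fast as trace substrate captures it. The host already provides its cosubstrate, malonyl-CoA.

He should first list every planned plasmid, including intermediates, and strike out any with uptake and activation but no consumer. Next, he should add the transferase to the synthase plasmid, followed by the transporter, or assemble all three at once. If he has already tried the pair and keeps finding defective clones, he should redesign instead of sequencing many more. Tighter repression and defined medium are sensible fallbacks, but neither is a proven remedy.

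**3. What must he check once colonies appear?**

A clone might survive because uptake or activation has been lost. After sequencing, he should therefore assay benzoyl-CoA formation. He should also grow the clone beside a transporter-free control at benzoate concentrations from zero to about 10 mM, both induced and uninduced. Stronger inhibition points to an active transporter, and inhibition without inducer reveals leak.

The evidence for rescue is qualitative, so it cannot tell him how many colonies to pick. CoA depletion also remains an inference. Better recovery of the two-gene construct on defined medium than on 2xYT would support that explanation.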